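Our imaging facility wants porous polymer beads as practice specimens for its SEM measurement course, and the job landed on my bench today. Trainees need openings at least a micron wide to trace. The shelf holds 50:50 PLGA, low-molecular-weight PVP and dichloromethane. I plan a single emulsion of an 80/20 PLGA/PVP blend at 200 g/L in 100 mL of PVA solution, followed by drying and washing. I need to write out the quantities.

Oil volume is my main decision. My instinct is to stay under dichloromethane saturation, roughly 1–1.5 mL in this bath, but that favors submicron pores. The largest pores should come somewhat higher, at 2–2.5% of the bath volume, with few left by 3%. I will start at 2 mL.

That guidance rests on sparse evidence with 85:15 PLGA, and my grade could shift the peak. I will therefore also prepare 1.5, 2.5 and 3 mL batches, measure several washed beads from each by SEM, and keep whichever volume gives the widest openings.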